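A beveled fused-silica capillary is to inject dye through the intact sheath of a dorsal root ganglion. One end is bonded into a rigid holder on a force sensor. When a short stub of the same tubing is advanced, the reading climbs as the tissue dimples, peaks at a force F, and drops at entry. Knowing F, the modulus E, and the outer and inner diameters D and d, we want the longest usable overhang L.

Until puncture, the capillary carries a growing compression P. Its tip can slide, or travel with the rolling ganglion, so allow a sideways tip displacement δ. The deflection obeys EIy″ = P(δ − y), with I = π(D⁴ − d⁴)/64. Clamping gives y = δ[1 − cos(x√(P/EI))], and y(L) = δ first holds at P = π²EI/(2L)². Assuming pinning replaces 2L with 0.7L, promising eight times as much. Therefore require L < (π/2)√(EI/F) before adding any margin. The tip motion is partly inferred, so compare filmed buckling events and their loads with both predictions.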